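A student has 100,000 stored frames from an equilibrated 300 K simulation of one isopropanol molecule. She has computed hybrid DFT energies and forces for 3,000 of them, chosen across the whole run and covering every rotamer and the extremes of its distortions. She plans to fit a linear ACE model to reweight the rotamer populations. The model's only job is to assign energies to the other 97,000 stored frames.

Each label is a total energy for the same set of atoms. A body-ordered model represents it as

E(R) = C + Σ_k c_k B_k(R),

where C sums the one-body terms and every B_k vanishes when the atoms separate. Thus C is the predicted energy of the free atoms. Choosing the training mean for C implies roughly zero binding energy. When a model must explore unsampled torsions or stretches, that choice can produce false energy drops, and C should be fixed from isolated-atom energies.

Here, however, every query is a stored frame from the distribution that the labels already cover. The model generates no new geometries, so the task is interpolation and ordinary centering is appropriate.

She therefore sets C to the mean, fits E − C together with the forces by regularized least squares, and checks errors on held-out blocks of the trajectory. Since the frames were sampled in proportion to exp(−E_old/kT), where E_old is the original simulation's energy, their new weights are

w_i ∝ exp[−(E(R_i) − E_old(R_i))/kT].

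The constant C cancels on normalization. Summing the normalized weights within each rotamer gives its population.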